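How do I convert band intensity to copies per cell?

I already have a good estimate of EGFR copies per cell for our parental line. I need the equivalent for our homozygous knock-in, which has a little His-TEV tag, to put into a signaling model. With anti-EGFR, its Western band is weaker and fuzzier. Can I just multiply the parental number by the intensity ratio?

Cut the tag off first. Even tiny tags can smear bands and make normal expression look low, and your model would inherit that error.

Incubate replicate lysates of both lines with and without TEV before adding SDS or heating. Blot all four conditions together using an antibody against retained EGFR. Check that tag signal disappears and parental signal holds steady. Then multiply your parental count by the loading-normalized knock-in/parental ratio from the cleaved lanes.

Evidence for this effect is limited, and some tags really reduce expression, so cross-check by immunostaining.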